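Why might a fully built enzyme look half assembled on a gel? In blue-native electrophoresis, the dye that gives proteins their charge can also pull the head off ATP synthase. The loose head resembles an unfinished enzyme. Preparation has broken a weak association, and the damage is attributed to the cell.

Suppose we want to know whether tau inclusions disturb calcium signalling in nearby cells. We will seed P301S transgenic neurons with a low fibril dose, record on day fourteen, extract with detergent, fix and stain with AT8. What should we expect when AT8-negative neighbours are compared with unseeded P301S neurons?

Here too, the sample is judged after a treatment that only firm associations withstand, so fragile material will seem never to have existed. Detergent, like the dye, alters what we score: inclusions remain while soluble phospho-tau leaves. Expect many apparently clean neighbours. If they signal abnormally, we might blame nearby inclusions when they have pathology of their own.

Extraction can conceal widespread seed-induced AT8 staining, though labs disagree and this needs testing locally.

1. Pilot seeded and unseeded cultures, fixing in 4% paraformaldehyde before any detergent.
2. If AT8 distinguishes them, score recorded cells unextracted as inclusion-bearing, early-pathology or apparently unaffected.
3. If both stain strongly, score only inclusions, using MC1, pFTAA or extraction.
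4. Keep the unseeded comparison, and report any deficit in negative neighbours as either undetected pathology or a network effect.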